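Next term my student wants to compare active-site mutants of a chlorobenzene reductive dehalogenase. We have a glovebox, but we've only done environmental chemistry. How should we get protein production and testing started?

Get reproducible wild-type activity before making mutants, because production could take the whole term. If you can choose, use an enzyme already expressed in active form. Dehalobacter enzymes have generally been more tractable than those from Dehalococcoides.

- Order a codon-optimised, His-tagged gene without its Tat signal, in a trc promoter vector such as pTrcHisA. Request an E. coli ΔiscR expression strain, the btuCEDFB cobalamin uptake plasmid and a positive control such as TmrA.
- If limited to stock strains, start with DH5α, which can give more active enzyme than BL21(DE3). High-copy pRSFDuet-BtuCEDFB can improve its cobalamin loading, even though DH5α lacks the T7 polymerase that plasmid normally needs. Gains may vary, so check with your wild type.
- Grow with about 5 µM hydroxocobalamin, inducing uptake early if it is arabinose-controlled. At an OD600 near 0.6, go anoxic, add 0.1 mM each of ferrous iron and cysteine plus 1 mM IPTG, and incubate overnight at 16 °C.
- Lyse washed cells in the glovebox. Assay at pH 7.5 with 1 mM methyl viologen, 2 mM titanium(III) citrate and about 50 µM substrate, solubility permitting. Use glass vials with PTFE-lined caps and follow products by GC.
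- Include empty-vector and boiled controls, since free cobalamin also dechlorinates.
- Compare nickel-purified variants using initial rates from three independent preparations. Measure iron and cobalamin so that poor assembly isn't mistaken for altered catalysis.

Arrange a few weeks in a neighbouring protein lab for your student, and order materials now. If the wild type is still inactive after six weeks, approach a group with a working system, or compare substrate ranges in native cultures.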